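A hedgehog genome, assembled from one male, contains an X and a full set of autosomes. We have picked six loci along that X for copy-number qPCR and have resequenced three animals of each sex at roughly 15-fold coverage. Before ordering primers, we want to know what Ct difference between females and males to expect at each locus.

Begin with the donor. His Y was sequenced along with everything else, so long stretches may have been assembled into the X or an autosome. Coordinates alone therefore cannot supply copy numbers.

Reads can. A locus present in c copies has an expected depth of c/2 after division by that animal's autosomal depth. Call the female and male means F and M, and define S = 1 − F/M.

For X-specific sequence, F = 1 and M = 1/2, giving S = −1. With perfect doubling, females amplify one cycle earlier.

For pseudoautosomal sequence, F = M = 1, giving S = 0 and equal normalised Ct.

For Y sequence, F = 0 and M = 1/2, giving S = 1 and no specific female product.

Calculate S in windows around each locus, counting zeros, because averaging the entire X drowns a small Y block. Mismapped reads lift F above zero, so accept S above about 0.7 as candidate Y and verify it by male-specific PCR. This threshold can miss roughly a quarter to a third of Y fragments, so lower scores do not exclude Y.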